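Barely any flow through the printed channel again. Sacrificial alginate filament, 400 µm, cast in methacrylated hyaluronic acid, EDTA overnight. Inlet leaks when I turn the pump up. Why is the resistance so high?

Most likely the channel is still plugged with alginate. An open 400 µm channel needs only about 3 mbar per centimetre to carry water at 1 mL/min, so the leak is probably a symptom of a blockage.

Run the tubing and needle alone to rule them out, then gently inject dye into the gel under a microscope.

1. If dye stops partway, suspect alginate. EDTA frees the calcium but leaves a viscous solution that barely escapes through the gel. Open both ends, soak in fresh 50 mM EDTA at pH 8 and 37 °C, and flush periodically from alternate ends at 5 to 10 µL/min.
2. If dye never enters, the needle may be against the wall or the end sealed with HAMA. Trim both ends and realign it.
3. If dye passes as a thin thread, the channel has narrowed from filament drying or gel swelling under confinement. Halving the diameter raises resistance sixteenfold. Cast promptly, print larger and let the gel swell before clamping it.
4. If dye stops at a bubble, prime with degassed buffer and connect wet.

If it stays blocked, try alginate lyase after rinsing out the EDTA. For a straight channel, casting around a 400 µm wire and pulling it out is easier. Either way, casting the inlet tubing into the gel helps it seal.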